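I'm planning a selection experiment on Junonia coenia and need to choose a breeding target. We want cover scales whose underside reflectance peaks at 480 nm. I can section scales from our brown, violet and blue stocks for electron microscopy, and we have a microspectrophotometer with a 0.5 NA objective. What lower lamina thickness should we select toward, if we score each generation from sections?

Check the link between thickness and color before setting that target. In Junonia, underside peaks and troughs can sit about 60 nm redder than an ideal film predicts from sections, so a calculated target could be some 20 nm too thick. Labs get differing results, so find out what yours gets.

1. Measure a known reference film on both instruments and fix any error.
2. From several evenly colored patches across your stocks, collect underside spectra and at least twelve thickness readings over three or more scales each.
3. Model a film in air with index 1.56, averaging over those thicknesses and 0–30° illumination.
4. Compare mean peak and trough positions. If the differences consistently share a direction, fit your own thickness offset, reserving some patches to test it.

An offset is the first remedy to try, though its accuracy is unproven. The mismatch's cause is unsettled, and calibration won't reveal true thickness. Solve for 480 nm with the corrected model if it predicts the reserved patches better. Otherwise, set your target with the plain model.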